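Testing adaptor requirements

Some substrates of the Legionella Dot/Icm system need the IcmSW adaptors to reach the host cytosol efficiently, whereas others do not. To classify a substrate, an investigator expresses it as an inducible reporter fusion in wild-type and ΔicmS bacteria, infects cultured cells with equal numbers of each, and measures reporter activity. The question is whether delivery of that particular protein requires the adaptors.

Harvest time is decisive. At the onset of stationary phase, the mutant alone degrades DotL, the system's coupling protein. Conventional post-exponential cultures can thus make an independent substrate appear dependent, however closely their growth is matched.

Because the apparatus functions during exponential growth, induce early in that phase for around 2.5 hours and harvest late in it, while blots still show normal DotL in the mutant. An independent substrate such as RalF should then be delivered equally by both strains. The bias has no well-established size, so gauge it by testing RalF at both phases.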